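Dear student,

Can a sensible screen discard exactly what you want? Cells engineered to make the clock protein CRY1 may contain less of it overall than their parents, possibly because it suppresses its own supply, and still repress its targets more strongly. Keeping only protein-rich clones then loses successes. Any filter is unsafe when real cases can lack the property it demands.

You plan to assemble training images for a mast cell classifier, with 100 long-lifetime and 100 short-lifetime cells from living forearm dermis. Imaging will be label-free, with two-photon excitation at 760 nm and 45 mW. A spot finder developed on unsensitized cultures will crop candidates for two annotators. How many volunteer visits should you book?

That depends on what reaches the annotators. Your spot finder screens on light as the clone screen does on protein, and here too the expected order is inverted, though the cause is unknown. Long-lifetime cells are brighter in unsensitized culture but about 2.5 times dimmer than short-lifetime cells in skin. You risk filling their quota slowly, with unusually bright examples that teach the classifier the wrong appearance.

You cannot abandon light as a criterion, so book a pilot first. Measure both groups at matched depths, and reset exposure and threshold for the long-lifetime cells, expecting nearly threefold the bright group's exposure at fixed, safe power. Check whether longer rescans with a lower threshold raise their share. Once it is steady, divide 100 by the scarcer group's yield per visit.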